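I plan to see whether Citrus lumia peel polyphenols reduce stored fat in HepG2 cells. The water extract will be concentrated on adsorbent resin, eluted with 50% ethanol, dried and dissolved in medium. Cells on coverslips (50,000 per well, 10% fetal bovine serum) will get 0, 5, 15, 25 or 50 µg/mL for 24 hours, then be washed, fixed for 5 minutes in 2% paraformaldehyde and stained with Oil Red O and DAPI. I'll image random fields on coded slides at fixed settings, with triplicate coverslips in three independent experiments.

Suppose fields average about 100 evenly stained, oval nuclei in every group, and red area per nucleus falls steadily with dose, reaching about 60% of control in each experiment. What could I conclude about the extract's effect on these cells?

Red area per nucleus could fall because cells store less fat, because they are damaged, or because the treatment interferes with staining. Damage deserves a look first, since concentrated polyphenols can generate peroxide in medium, and the resin may also enrich other peel constituents. To explain a 40% fall, though, injury would have to be substantial, and after 24 hours you would expect fewer attached cells or some shrunken, bright or fragmented nuclei. Washing could remove dead cells, but that would lower the count. About 100 normal nuclei per field at every dose argues strongly against this and also shows that your denominator is stable. Subtle metabolic stress remains possible, but that would be a route to lower fat and would not make the measurement false.

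I also considered whether anything carried through the preparation could remove lipid or hide the dye. Ethanol is removed by drying, and even if the entire top dose were solvent it would amount to only 0.005%. Most free extract leaves with the washes, and any retained yellow-brown pigment would be more likely to add background than erase red droplets. The brief fixation and the alcohol in the stain can cause some droplet loss or fusion, but every group gets the same handling, so there is little reason for that to track dose.

You could conclude that the extract dose-dependently reduces stainable neutral lipid per HepG2 cell, by about 40% in stained area at 50 µg/mL over 24 hours, without evident cell loss or nuclear damage. This applies to basal stores in serum-containing medium, since you have not loaded the cells with fatty acids. Area does not convert directly to triglyceride mass, and the result does not identify the active constituent or distinguish reduced uptake or synthesis from increased oxidation or export.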